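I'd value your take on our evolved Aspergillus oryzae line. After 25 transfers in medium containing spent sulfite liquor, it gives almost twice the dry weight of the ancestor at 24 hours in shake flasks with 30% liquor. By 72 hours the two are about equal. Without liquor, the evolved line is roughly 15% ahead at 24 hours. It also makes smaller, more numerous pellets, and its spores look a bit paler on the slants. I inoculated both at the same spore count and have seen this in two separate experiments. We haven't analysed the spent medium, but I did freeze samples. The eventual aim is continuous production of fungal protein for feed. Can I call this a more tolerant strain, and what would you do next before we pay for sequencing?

Probably, but for now I'd say "improved early growth in 30% liquor". A nearly twofold lead against 15% without liquor suggests specific adaptation, and the tie at 72 hours may just mean both ran out of sugar. However, faster germination, better aeration of smaller pellets, detoxification or better sugar use could also explain it.

Before sequencing, I would do the following:

- Purify three single-spore isolates, passage them about five times without liquor and retest. Freeze stocks now, including the ancestor.
- Run triplicate growth curves in 0, 15, 30 and 45% liquor at matched pH, harvesting whole flasks every 6 to 8 hours and washing the biomass. Better growth relative to each strain's own control as the dose rises supports tolerance.
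- Check spore viability, since pale spores may behave differently, and include flasks started from gently blended young mycelium. If the lead disappears, it probably lies in germination or pellet form.
- Analyse your frozen samples for sugars, acetate, furans and sulfite against uninoculated medium. Earlier inhibitor loss per unit biomass points to detoxification.

For continuous production, growth rate matters most, as a shorter lag alone buys little. If the advantage is stable and survives a mycelial inoculum, sequence the isolates alongside your own ancestor, then try a small chemostat and check protein content and mycotoxins.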